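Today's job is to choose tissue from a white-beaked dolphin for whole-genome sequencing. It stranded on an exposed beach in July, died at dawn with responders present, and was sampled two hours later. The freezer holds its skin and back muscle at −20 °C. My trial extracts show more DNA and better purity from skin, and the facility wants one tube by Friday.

Readings like mine come from digesting a little tissue, purifying the DNA, and measuring its fluorescence and absorbance. They describe amount and cleanliness, while fragment length depends largely on what happened to the tissue after death.

That distinction can change the choice of tissue when a carcass has mummified. After long exposure, skin may still yield plenty of DNA, yet deep muscle frozen without ethanol may hold longer fragments. Labs disagree on how consistently that happens, so with such an animal I would compare the two on a gel.

This dolphin was sampled two hours after it died. Its skin had no time to dry out and weather, so I have no reason to accept a lower yield or make extra muscle preparations. I will use skin as usual, digest it overnight, and run the routine electrophoresis check. Provided that integrity, quantity and purity each meet the facility's specification, the skin extract goes out on Friday.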